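Can a precise measurement miss a real increase? Bacterial films are often measured by staining them, dissolving the dye in ethanol and reading its colour. Treated films can hold back more dye than controls, so their extra staining stays in the vial. Any step that leaves target behind can distort a comparison.

**Exercise**

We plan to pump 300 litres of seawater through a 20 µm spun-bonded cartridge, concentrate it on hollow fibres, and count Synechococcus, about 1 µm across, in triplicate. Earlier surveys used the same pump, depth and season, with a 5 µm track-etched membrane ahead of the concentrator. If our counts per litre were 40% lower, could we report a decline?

**Solution**

The two surveys count only what emerges from different cleanup steps. When such steps withhold different shares of the target, the gap looks like biology, however well replicates agree.

The cartridge corresponds to the vial, and the cells to the dye. Our counts will read low, so the apparent decline could be entirely artificial. Dye can be extracted again, but there is no established way to retrieve these cells, so the loss must be prevented.

Polymer cartridges rated at 20 µm, even pleated ones, can deliver only 55–65% of 1 µm cells, probably because their fibres trap them. Start with 35 µm pleated polypropylene, which can match the membrane at over 90%. Evidence covers few products, so pump a counted culture through the complete rig with each prefilter, in replicate. Compare the surveys only once cartridge recovery divided by membrane recovery is near one.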